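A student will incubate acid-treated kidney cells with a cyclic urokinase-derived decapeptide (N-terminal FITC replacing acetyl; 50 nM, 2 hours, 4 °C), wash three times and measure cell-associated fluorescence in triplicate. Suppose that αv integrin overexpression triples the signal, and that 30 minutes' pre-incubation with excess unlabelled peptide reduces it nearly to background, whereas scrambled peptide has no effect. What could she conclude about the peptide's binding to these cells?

The measurement is fluorescence that remains with the cells after washing. At 4 °C, endocytosis is largely suppressed, so this mainly represents surface binding, and the acid treatment should have removed endogenous ligands that might occupy the sites.

One concern is that fluorescein is large beside a decapeptide and replaces its acetyl group, so it could spoil binding or create binding of its own. To overturn the interpretation, the dye would have to account for most of the signal. The competition result argues strongly against that: peptide without dye removes nearly all the signal, while the same residues in scrambled order remove none. Dye-driven sticking would not behave that way. The labelled peptide evidently still binds, and the unlabelled peptide evidently competes for its sites. The label could shift the affinity, but that would matter only if a binding constant were being assigned to the parent peptide.

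A second concern is that αv overexpression might increase another surface protein, or assemble a complex in which a partner makes the contact. The threefold rise makes an αv-containing integrin the simplest candidate, but intact cells cannot establish which molecule touches the peptide. This limits how precisely the receptor can be named without weakening the evidence for specific binding.

She can conclude that the peptide binds specifically to a limited number of sites on the cell surface, that recognition depends on its sequence, and that binding increases with αv expression, consistent with an αv integrin being the receptor or part of it. The conclusion applies to the unlabelled peptide as well as the FITC probe. A single concentration does not give an affinity, and proving direct contact or identifying the β subunit would take further work, such as binding to purified integrins.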